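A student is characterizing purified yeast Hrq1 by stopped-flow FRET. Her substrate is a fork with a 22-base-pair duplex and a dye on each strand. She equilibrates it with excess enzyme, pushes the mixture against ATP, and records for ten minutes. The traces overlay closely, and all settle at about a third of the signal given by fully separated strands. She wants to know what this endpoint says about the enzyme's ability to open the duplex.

A quick verdict of poor processivity or rapid reannealing could blame the molecules for a limit set by the protocol. Hrq1 that meets ATP before DNA can unwind roughly twice as much of the same fork. Replicates cannot expose this, because they share one mixing order.

Begin, therefore, by comparing orders. Incubate enzyme with DNA and start with ATP; separately, incubate enzyme with ATP and magnesium and start with DNA. Give both five minutes at 37 °C and identical final concentrations, initially 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

Fit each unwound fraction to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping the second term only if needed. Compare A1 + A2 and the rates. Then vary incubation time and ATP, remembering that extra ATP can inhibit. Nucleotide spent before mixing is approximately basal kcat × syringe enzyme concentration × time. Any gain should vanish with an ATPase-dead mutant. If the orders agree, turn to reannealing, inactivation and ATP depletion.

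Three further experiments refine the picture. Assay size-exclusion fractions individually, since ATP can break up oligomers, although monomers benefit too. Vary both tails, because a short 3′ tail or missing 5′ tail can depress yield. Finally, start preformed complexes with ATP plus excess single-stranded DNA. A collapse in amplitude means that unwinding mostly requires repeated binding. Strands intended to prevent reannealing may trap enzyme in the same way.

State every amplitude as a yield for its order, substrate and turnover regime. ATP-first kinetics include DNA binding and cannot substitute for preloaded single-turnover measurements. The evidence rests on this one enzyme, and the cause is unsettled: reorganization, thermal stabilization and avoidance of unproductive binding are all possible. Reannealing may still limit even the higher plateau.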